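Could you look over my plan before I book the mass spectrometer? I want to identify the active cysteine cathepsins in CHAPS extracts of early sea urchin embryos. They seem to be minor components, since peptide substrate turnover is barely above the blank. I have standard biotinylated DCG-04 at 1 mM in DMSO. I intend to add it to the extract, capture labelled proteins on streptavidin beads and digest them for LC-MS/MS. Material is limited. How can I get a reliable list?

The most useful change is to convert your probe to the free acid before it meets the extract. Standard DCG-04 carries an ethyl ester beside the epoxide, whichever tag it has. That helps with entering cells, but your extract may not cleave it efficiently, and the ester can label many unrelated proteins. Those proteins become covalently biotinylated, so harsher bead washes will not remove them. Competition will flag them, but they can still swamp your scarce targets.

1. Just before labelling, mix 5 µl of stock, 40 µl of water and 5 µl of 100 mM NaOH. You now have 100 µM probe in 10 mM NaOH and 10% DMSO. Leave it at room temperature for one hour. Do not extend this, because base also attacks the epoxide.
2. Bring the extract to 50 mM sodium acetate, pH 5.5, with 2 mM DTT. Pretreat one portion with 10 µM E-64 for 30 minutes and another with vehicle. Reserve a third without probe to reveal naturally biotinylated proteins and bead binders.
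3. Add 10 µl of hydrolysed probe per 1 ml reaction, giving 1 µM. The buffer will absorb the 0.1 mM NaOH carried over. Label for an hour at room temperature.
4. Try this on a small scale first, alongside untreated ester with and without E-64. Heat in reducing SDS buffer, load equal protein and develop a streptavidin blot. The acid's advantage rests on qualitative evidence from malaria parasite extracts, so confirm that it keeps your competed bands and reduces the others.
5. If competed bands are weak, use a time course to find their best ratio to background. If hydrolysis abolishes them, check that the probe has lost 28 Da. Individual proteases may also prefer the ester.
6. Scale up, remove unreacted probe, denature, capture, wash and digest. Accept proteins that are enriched over the probe-free sample and depleted by E-64.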